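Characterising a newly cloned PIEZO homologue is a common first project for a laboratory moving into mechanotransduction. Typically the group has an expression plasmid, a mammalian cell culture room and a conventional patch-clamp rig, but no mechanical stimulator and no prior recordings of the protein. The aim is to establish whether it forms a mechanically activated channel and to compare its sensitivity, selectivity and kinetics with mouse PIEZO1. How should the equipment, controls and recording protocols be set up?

I'd start with whole-cell poking in PIEZO1-knockout HEK293T cells, which removes endogenous currents.

1. Mount a fire-polished 3 to 4 µm probe on a calibrated piezo actuator at about 60 degrees.
2. Transfect the homologue, mouse PIEZO1 or empty vector with GFP, and record 15 to 20 cells each after 48 hours.
3. Use CsCl internal, NaCl bath and 70 to 80% series resistance compensation. At −80 mV, apply 150 ms pokes in 0.5 µm increments, 10 seconds apart, measuring threshold and decay.
4. Measure reversal potentials in sodium, potassium, calcium and NMDG baths, correcting junction potentials.
5. Add a high-speed pressure clamp (500 ms steps, 0 to −80 mmHg) for better sensitivity comparisons, unitary conductance and inactivation. Poking can hide inactivation differences, probably because channels also close as the cell relaxes. This may not apply to your homologue, so check decay with both stimuli, even if poke decay matches PIEZO1.

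If nothing responds, check surface expression and try stretch. Some homologues ignore Yoda1, so don't screen with it alone.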